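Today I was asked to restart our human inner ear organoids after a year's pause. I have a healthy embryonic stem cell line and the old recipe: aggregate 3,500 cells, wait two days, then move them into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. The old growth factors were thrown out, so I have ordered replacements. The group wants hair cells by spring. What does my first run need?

The outer epithelium of a day 3 aggregate gets thinner as BMP-4 activity rises, and about 36 µm signals the right amount for otic induction. That gives me something firmer than our old concentration. A replacement lot could reportedly need 20 ng/mL to do what 1.25 once did, so merely doubling the dose might get me nowhere.

I'll therefore plate 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. I must book the microscope for day 3 itself, as the aggregates may turn too dense afterward. I need about ten per dose, with three measurements around each, averaged first by aggregate and then by dose.

Whichever mean is closest to 36 µm wins. The standard deviation is around 6 µm, so I'll treat 30 to 42 as a loose guide. If I see 50, I need more protein, and if I see 25, I need less.

Other groups have had mixed results, so I'll test my pick near day 21 by looking for CDH1, TFAP2A, SOX10, SOX2 and SIX1 in the vesicles. Then I'll write the lot and thickness beside the dose.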